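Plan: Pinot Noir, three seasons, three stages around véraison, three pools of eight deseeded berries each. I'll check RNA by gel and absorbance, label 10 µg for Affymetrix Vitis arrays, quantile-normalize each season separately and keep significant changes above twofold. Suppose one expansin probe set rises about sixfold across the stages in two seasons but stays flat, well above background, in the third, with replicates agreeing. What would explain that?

I first wonder whether the arrays could have flattened a real rise. Normalizing seasons separately makes their absolute intensities hard to compare, but each stage comparison sits within one normalization. Quantile normalization could hardly erase a sixfold change in one transcript without a gross disturbance across the arrays. The signal is well above background, and saturation would matter only if it sat near the ceiling, which is easily checked.

Could related expansins cross-hybridize? They could blur which family member I am measuring, but the probes and cultivar are the same every year. For a relative to mask the rise in just one season, its abundance would have to change, which is itself a biological difference.

That leaves what was sampled. Expansin transcripts can change quickly around softening, which begins before colour develops, and weather shifts both the timing and the synchrony of ripening. Nominally identical stages could therefore straddle the rise in two years and miss it in another. Pools collected together would share that offset and still agree.

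I would read this as a real seasonal difference in the sampled RNA, most likely because induction had already happened by the first sampling in the third year. Weather or water status altering the induction itself is the alternative. I would compare sugar, acidity, firmness and other ripening transcripts across years. High, flat expansin with advanced markers would indicate timing, while normally progressing markers would indicate a gene-specific response. Gene-specific RT-qPCR would identify the isoform and put all seasons on one scale.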